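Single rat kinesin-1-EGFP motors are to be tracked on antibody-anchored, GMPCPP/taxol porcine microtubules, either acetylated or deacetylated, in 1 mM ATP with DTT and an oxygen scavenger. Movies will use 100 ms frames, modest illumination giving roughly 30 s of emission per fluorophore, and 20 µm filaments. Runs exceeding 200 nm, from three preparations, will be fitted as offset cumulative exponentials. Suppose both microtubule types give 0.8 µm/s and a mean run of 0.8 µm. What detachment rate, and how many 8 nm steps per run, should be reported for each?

For a motor that detaches at a constant rate, the mean time spent moving is the mean run length divided by the velocity. Here that is 0.8 µm divided by 0.8 µm/s, or 1 s, and the detachment rate is its reciprocal. The number of steps is the run length divided by the step size, which is 800 nm divided by 8 nm.

These calculations assume that tracks end because the motor lets go. A track can also end when the fluorophore bleaches, which would shorten the apparent run and inflate the rate. With about 30 s of emission, however, bleaching contributes only about 0.03 per second to an observed rate of 1 per second, or roughly 3%. It contributes less still when both EGFPs on the dimer are fluorescent, since both must bleach for the spot to vanish.

Reaching the end of the filament is similarly uncommon. For motors landing at random along 20 µm, the fraction that run off is roughly 0.8/20, or 4%. Both effects are comparable to ordinary fitting uncertainty, and both apply equally to the two microtubule types.

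The 200 nm cutoff does not inflate the fitted run length. An exponential distribution keeps the same decay constant when its shortest events are removed, and the offset in the fit accounts for their absence. A typical run also spans ten frames, which is enough to track it.

The values can therefore be used as measured. **For both acetylated and deacetylated microtubules, report a detachment rate of about 1 s⁻¹ and about 100 steps per run.** Under these conditions, acetylation makes no detectable difference to either quantity.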